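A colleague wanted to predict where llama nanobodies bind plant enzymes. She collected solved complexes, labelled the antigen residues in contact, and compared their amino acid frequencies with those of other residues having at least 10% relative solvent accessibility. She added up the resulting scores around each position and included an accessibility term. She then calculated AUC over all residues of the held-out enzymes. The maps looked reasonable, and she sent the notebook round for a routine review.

The accessibility cutoff should come out of the training counts. Her AUC includes core residues, so it rewards recognising surface-like composition, which supplies much of a neighbourhood sum's strength. Her table keeps only the far weaker contrast between epitopes and other surface, and the accessibility term cannot be expected to make up the whole loss. She should recalculate log[p_epitope(a)/p_background(a)] for each amino acid a, using all non-epitope residues as background, then redo the sums and refit the exposure weight. The filtered version deserves keeping only if it wins on identical homology-separated folds.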